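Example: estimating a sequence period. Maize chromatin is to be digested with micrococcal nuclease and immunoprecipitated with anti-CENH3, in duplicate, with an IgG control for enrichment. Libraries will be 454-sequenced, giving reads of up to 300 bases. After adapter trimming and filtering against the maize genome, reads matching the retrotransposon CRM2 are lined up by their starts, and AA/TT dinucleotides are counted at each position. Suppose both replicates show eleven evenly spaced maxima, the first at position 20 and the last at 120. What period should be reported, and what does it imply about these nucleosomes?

The period to report is about 10 base pairs, and it implies that CENH3 nucleosomes have a preferred rotational setting on CRM2, with the same face of the DNA tending to lie against the histones.

Eleven maxima enclose ten intervals, so the spacing is (120 − 20)/10 = 10 bp. If each end peak is uncertain by a base, the estimate moves by at most 0.2 bp. This matches the helical repeat of DNA on a nucleosome, roughly 10.2 bp per turn.

DNA must bend sharply to wrap around histones, and its minor groove is compressed once per turn, where it faces inward. AA/TT steps readily accommodate a narrow minor groove, so a sequence carrying them at 10 bp intervals favours one orientation. Because micrococcal nuclease trims DNA towards the edge of the protected particle, aligning read starts approximately aligns the nucleosomes. If their orientations on the sequence were random, the peaks would average away.

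Could the nuclease's preference for cutting at A/T-rich sites have made the pattern? That preference strongly shapes the few bases around each read start. These maxima, however, begin 20 bases in and continue for ten helical turns through the protected DNA. A local cutting preference does not by itself generate that long oscillation, so the reading stands. Its appearance in both replicates also makes sampling noise an unlikely explanation.

Rotational positioning does not require every nucleosome to occupy exactly the same site, since particles shifted by 10 or 20 bp keep the same orientation. The result is therefore an approximately 10 bp AA/TT periodicity across positions 20 to 120, consistent with CRM2 DNA wrapping around CENH3 particles in a sequence-favoured orientation, much as DNA does on ordinary nucleosomes.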